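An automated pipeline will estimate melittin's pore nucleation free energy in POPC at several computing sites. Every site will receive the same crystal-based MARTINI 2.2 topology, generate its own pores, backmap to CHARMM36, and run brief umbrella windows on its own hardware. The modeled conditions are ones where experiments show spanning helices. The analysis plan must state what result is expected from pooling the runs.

Treating agreement among sites as accuracy would overlook their shared kinked assignment. Brief windows do not erase starting structures, so we expect converged-looking profiles roughly 25 kJ/mol above those from a continuous helix. Since labs' findings on this gap are mixed, we will check it by running three independent replicas per assignment under otherwise identical conditions. The helix will be our working default, although it may underestimate the cost. We will pool each assignment separately, use the helix if the profiles agree within replica error, and publish both if they do not.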